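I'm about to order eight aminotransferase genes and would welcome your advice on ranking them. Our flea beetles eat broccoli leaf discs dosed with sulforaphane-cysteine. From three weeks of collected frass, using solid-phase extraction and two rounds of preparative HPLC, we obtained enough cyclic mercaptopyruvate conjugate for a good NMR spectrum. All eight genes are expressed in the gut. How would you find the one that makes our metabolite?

Hold the order until you have examined fresh frass without cleanup. Your purification can generate that hydroxy compound from its 4-amino analogue, which keeps the nitrogen an aminotransferase would remove.

1. Run crude extract by reversed-phase LC-MS beside controls from a precursor-free diet, which rules out broccoli. Look for [M−H]− 295.025 eluting before 296.009.

2. Recheck after each cleanup stage and reinject the amino fraction over time. A falling amino peak with a rising hydroxy peak reveals conversion.

3. Feed conjugate prepared from [¹³C₃,¹⁵N]cysteine. The amino form should gain four daltons and the hydroxy form three. Both land at nominal 299, so use retention times. The amino form's ³⁴S peak can also overlap the labeled substrate at 301.

4. If ¹⁵N stays, favor amino-group oxidation, perhaps by an L-amino acid oxidase. Test gut extracts for oxygen and keto acid dependence, following both products.

Return to your eight genes if fresh samples and brief incubations lack the amino form and turnover needs a keto acid. The oxidative route is a proposal from one beetle species, with no enzyme identified, and transamination could run alongside it.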